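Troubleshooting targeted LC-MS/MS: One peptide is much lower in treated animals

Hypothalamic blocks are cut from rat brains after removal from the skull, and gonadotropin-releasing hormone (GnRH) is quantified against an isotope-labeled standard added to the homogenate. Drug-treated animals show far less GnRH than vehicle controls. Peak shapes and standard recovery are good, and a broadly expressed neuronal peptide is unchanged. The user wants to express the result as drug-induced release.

Possible cause: Much of the hypothalamic GnRH is stored in the median eminence, a tiny structure that can tear away with the pituitary stalk as the brain is lifted. If this happens more in one group, it imitates release. The widespread peptide loses almost nothing, and the labeled standard enters after dissection, so neither detects the problem. The same kind of loss can mimic about 95% depletion of ecdysis-triggering hormone in crab pericardial organs.

Check: Double-label GnRH and any proposed recovery marker, and accept the marker only if it is concentrated in the same place. In vehicle animals, compare complete blocks with blocks deliberately stripped of the median eminence. A drop resembling the drug effect means that uninspected samples cannot prove depletion.

Fix: Score the median eminence before homogenizing, exclude solely on anatomy, and report exclusions per group. Calculate 1 − (treated / control) per intact block. Stain separate specimens for emptied terminals, and test release in timed portal blood samples.

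If only homogenates remain: Give the measured amounts, acknowledge possible unequal tissue loss, and omit any percentage.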